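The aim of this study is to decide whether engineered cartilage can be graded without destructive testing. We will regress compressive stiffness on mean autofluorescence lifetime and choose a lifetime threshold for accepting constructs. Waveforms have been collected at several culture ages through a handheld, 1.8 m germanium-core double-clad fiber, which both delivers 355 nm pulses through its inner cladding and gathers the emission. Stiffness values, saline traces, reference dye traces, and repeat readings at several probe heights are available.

Waveforms from such a probe contain two events: a burst of fiber fluorescence, arising mostly at the launch end, and the sample's emission one round trip later. Here the delay, 2nL/c for group index n, length L and light speed c, is about 18 ns.

Lifetimes will therefore be extracted from the later event before any regression. A whole-trace centroid would shift earlier by roughly 18 ns times the burst's share of the signal. That share varies with construct brightness and probe height, so the threshold would partly reflect how the probe was held. Spectral selection cannot fix this because the emissions overlap.

After baseline subtraction, we will retain the interval from the intervening minimum through five to seven lifetimes, including the complete rising edge. For retained signal I, lifetime will be ΣtI(t)/ΣI(t) − t₀. Each channel's t₀ will be the dye's gated centroid less its known lifetime.

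Because support for this procedure is narrow, we will require flat saline traces within the interval, an unsaturated burst, and lifetimes independent of height. Any residual blank decay will be subtracted. Only then will we fit stiffness and select the threshold.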